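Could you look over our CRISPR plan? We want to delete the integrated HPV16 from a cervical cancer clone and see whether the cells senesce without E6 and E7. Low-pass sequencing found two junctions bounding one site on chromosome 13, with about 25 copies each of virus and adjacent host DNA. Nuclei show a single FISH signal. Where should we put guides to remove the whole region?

Hold off on guides. Your results could all conceal a virus-only tandem array, whose two unamplified junctions are easily missed. It might survive your deletion and keep supplying E6 and E7.

1. Run a virus-probed Southern blot with a single-cutting enzyme. Multiply 25 by the junction bands' signal fraction to estimate your target's copies. A 7.9 kb band suggests tandem repeats once a noncutter excludes episomes.
2. Perform two-color virus and flank fiber-FISH, scoring roughly 100 viral fibers, including flankless ones.
3. If virus-only arrays appear, locate them separately before choosing deletion boundaries.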